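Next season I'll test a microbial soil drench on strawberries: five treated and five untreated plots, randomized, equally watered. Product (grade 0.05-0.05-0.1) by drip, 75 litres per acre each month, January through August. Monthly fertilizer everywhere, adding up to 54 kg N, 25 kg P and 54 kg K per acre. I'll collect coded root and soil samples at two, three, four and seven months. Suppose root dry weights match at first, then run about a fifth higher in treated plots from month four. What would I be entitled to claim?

Since the product carries a fertilizer grade, it is worth checking whether you would simply be feeding the treated plots more. Eight applications of 75 litres come to 600 litres, or roughly 600 kg per acre. At 0.05-0.05-0.1 percent, that supplies about 0.3 kg of nitrogen, 0.3 kg of phosphate and 0.6 kg of potash. Those amounts are around 1% or less of what every plot already receives, and only half will have been applied by month four. Even with efficient delivery by drip, that is far too little to plausibly add a fifth to the root mass of fertilized plants. The added liquid is negligible too, and you are matching the watering.

The other issue is which part of the product acts. A microbial drench contains spent growth medium, metabolites and possibly additives along with its organisms. Some of these can affect roots at low doses, so they can't be dismissed by the same arithmetic. That leaves the treatment comparison intact, but it limits what you can say about mechanism. A delayed response would fit gradual colonization, although it would equally fit repeated dosing or a small growth advantage accumulating over time.

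If the difference holds up with the five plots per group as your units, you would be entitled to claim that the drench, at this rate and on top of standard fertilization, increased strawberry root dry weight by about 20% at this site and in this season. Describe it as first detected at four months and still present at seven. You can add that its declared nutrient content is too small to account for the gain. Crediting the living microbes specifically would need a comparison with sterilized product, and claiming better yield would need harvest data.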